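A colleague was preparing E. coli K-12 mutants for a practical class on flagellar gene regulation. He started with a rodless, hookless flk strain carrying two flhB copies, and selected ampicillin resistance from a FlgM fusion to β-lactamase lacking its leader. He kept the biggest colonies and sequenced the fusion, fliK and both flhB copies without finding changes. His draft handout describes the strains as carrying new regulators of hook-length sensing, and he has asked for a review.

Retest every strain with fliP deleted before describing any as flagellar. With the frequent flhB class covered by a second copy, something like half the survivors may carry prl alleles of secY. These allow Sec to export a leaderless fusion, and would leave every gene he sequenced unchanged. The proportion is uncertain, particularly in E. coli, but the deletions will settle it for this set.

Strains that remain resistant need secY sequencing and a check for deletions attaching the flgA signal peptide to the fusion. Strains that become sensitive need fliP, fliQ and fliR sequenced from their original stocks. A partly faulty pore can permit switching, probably by slowing FliK on its way out. Such strains should lose resistance when fliK is deleted, and also when flk is restored. Their need for FliK would not show that any length is being sensed, so the handout should drop that claim.

If he selects again, he should use at least ten independent cultures and keep small colonies too, since picking by size may skew the classes recovered.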